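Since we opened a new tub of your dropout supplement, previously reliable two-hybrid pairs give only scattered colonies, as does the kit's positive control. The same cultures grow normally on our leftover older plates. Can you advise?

The new supplement, or the batch of plates made with it, is the likely cause, since the same cultures grow on your older plates. Check these in order:

- It may be a different formulation. Compare the labels, because an extra omission such as adenine, uracil or methionine can increase stringency or starve your strain. Add back the missing nutrient or use the matching mix.
- The amount per litre may differ, or the powder may have settled. Mix the tub thoroughly and follow its own label.
- Plate preparation may have slipped. Confirm that the nitrogen base includes ammonium sulfate, adjust to pH 5.8, and autoclave for only 15 minutes at 121 °C. Add any 3-AT or aureobasidin at about 55 °C, checking the dose.
- The lot may be faulty and need replacing.

To separate these, pour small batches with the old and new supplement, keeping everything else identical, and spot dilutions of your positive and negative controls. If no old powder remains, use the older plates as your reference. Include a new-supplement plate with the listed dropouts added back. Poor growth there after three days at 30 °C suggests another missing nutrient or something inhibitory.

If only the new supplement fails, send us the lot number and plate photos to request a replacement. Don't score the scattered colonies as positives, as they may be spontaneous escapers.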